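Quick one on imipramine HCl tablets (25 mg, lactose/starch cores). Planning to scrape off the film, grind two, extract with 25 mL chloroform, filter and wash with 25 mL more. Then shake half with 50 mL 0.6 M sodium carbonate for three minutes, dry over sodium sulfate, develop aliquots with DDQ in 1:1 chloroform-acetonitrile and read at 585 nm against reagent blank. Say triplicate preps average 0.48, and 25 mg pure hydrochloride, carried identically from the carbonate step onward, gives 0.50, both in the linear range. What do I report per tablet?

I start with the amounts. Two tablets nominally contain 50 mg, so half the extract represents one tablet and compares directly with the 25 mg standard.

The standard skips scraping, extraction and filtration, so I wonder whether losses there could matter. Imipramine hydrochloride, unlike many amine salts, is freely soluble in chloroform, and 2 mg/mL is far below saturation. If the powder and paper retain roughly 1 mL, that holds 4% of the drug before washing, and the second 25 mL should recover nearly all of it. The drug is in the core, so careful scraping should cost little. I would estimate a total loss of roughly a percent or two, too small to change the practical conclusion.

Could the carbonate run out? I have 30 mmol against about 0.08 mmol of drug, nearly a 400-fold excess. Its pH of roughly 11.5 is well above imipramine's pKa of about 9.5, and the lipophilic base stays in the chloroform, so three minutes of shaking is ample.

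I also consider whether excipients could change the colour. Lactose and starch are essentially insoluble in chloroform, the film is gone, and traces of lubricant are poor donors towards DDQ beside this much amine. The linear response indicates that DDQ is not running out.

With matched final volumes, I get 25 × 0.48/0.50 = 24 mg in the half extract, or 48 mg in two tablets. I would report 24 mg of imipramine hydrochloride per tablet, or 96% of label claim, with no salt correction needed.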